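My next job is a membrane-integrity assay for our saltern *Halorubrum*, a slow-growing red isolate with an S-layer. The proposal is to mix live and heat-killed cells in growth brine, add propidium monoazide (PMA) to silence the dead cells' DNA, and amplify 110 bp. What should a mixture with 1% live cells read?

I'm assuming that the chemistry can reach something packaged. Where packaging resists, part of the target simply takes no part in the assay. Acid extraction can miss almost all the peptide released by leaky *E. coli*, probably because it sits inside vesicles.

My problem would be getting in rather than getting out. If the protein S-layer excludes PMA, dead cells will amplify, and I'd read well above 1%. That seems to happen in *Halobacterium*, where salt additionally blunts the dye, but I can only suspect it for this isolate.

I'll borrow what works there. Sucrose lets those cells tolerate reduced salt, and EDTA dismantles the layer while preserving live signal. Dead-cell suppression passes 10 cycles with a long amplicon, but is only about 3 with a short one, or 6 without EDTA.

So I'll order primers for about 580 bp and pilot 2 M NaCl, 25 mM KCl and 15% sucrose, with 5 mM EDTA for 10 minutes before 50 µM PMA. The mixtures can wait until live *Halorubrum* forms spheres and shows almost no shift, and killed cells shift at least 10 cycles.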